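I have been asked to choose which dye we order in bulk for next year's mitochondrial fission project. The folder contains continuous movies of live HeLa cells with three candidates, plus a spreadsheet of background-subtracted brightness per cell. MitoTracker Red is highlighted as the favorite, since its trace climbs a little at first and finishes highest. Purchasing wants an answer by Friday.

That initial climb matters, because simple bleaching cannot add light. Dye may be leaving damaged mitochondria and fluorescing in the endoplasmic reticulum, which would flatter the favorite. Before ordering, I will threshold mitochondria anew in every frame, check that the masks exclude reticulum, and divide their background-subtracted mean by its first-frame value. I will plot that beside the spreadsheet traces and rank by frames to 20% loss and final retention. Signal outside mitochondria and tubule widening get their own scores, since we need distinct, healthy tubules to count fission.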